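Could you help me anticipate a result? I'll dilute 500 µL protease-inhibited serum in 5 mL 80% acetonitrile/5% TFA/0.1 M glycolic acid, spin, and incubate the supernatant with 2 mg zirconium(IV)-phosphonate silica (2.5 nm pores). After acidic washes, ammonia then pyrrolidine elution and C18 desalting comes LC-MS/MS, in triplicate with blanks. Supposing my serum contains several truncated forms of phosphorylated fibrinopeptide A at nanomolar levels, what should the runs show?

The first thing I'd consider is whether abundant proteins could reach the eluate and suppress your peptides. Much of the protein should precipitate, although TFA can keep some albumin soluble in acetonitrile. That remainder is too large for 2.5 nm pores, which hold most of the binding surface, and the acidic washes further reduce external binding. Serious suppression would require substantial carryover that also survives desalting and coelutes with your targets, which is unlikely.

Losses to the pellet or beads also seem tolerable. Each 1 nM in 500 µL supplies 500 fmol, so even a rough 10% recovery leaves 50 fmol, comfortably detectable by nanoLC-MS/MS. Acidify the eluates promptly so they bind the C18.

You should see a reproducible ladder of phosphorylated fibrinopeptide A forms, prominent among the enriched peptides and absent from the blanks. Likely members are ADpSGEGDFLAEGGGVR (doubly charged, about m/z 808.8), the form lacking the first alanine (773.3), and their counterparts lacking the final arginine (730.8 and 695.3). Fragmentation should place the phosphate on Ser3 of the full peptide, often with a 98 Da neutral loss. Search without enzyme specificity, and treat relative intensities as only approximate abundances, since the forms ionise differently.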